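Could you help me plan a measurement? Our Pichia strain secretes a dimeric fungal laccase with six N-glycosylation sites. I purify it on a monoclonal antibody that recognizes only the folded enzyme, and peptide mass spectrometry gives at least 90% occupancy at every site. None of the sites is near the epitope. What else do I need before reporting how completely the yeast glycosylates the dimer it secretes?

You need dimer purified without that antibody. It may select better-glycosylated molecules, inflating occupancy even far from its epitope, possibly by 20 percentage points or more. The evidence is thin and concerns another protein, so check your own.

Express His-tagged laccase and split at least two independent harvests between antibody capture and nickel capture followed by size exclusion, keeping the dimer peak. At each site, divide the glycosylated peptide signal by the glycosylated plus unglycosylated signal. Compare the gap between routes with the variation between harvests, and report the tag-purified values for secreted dimer.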